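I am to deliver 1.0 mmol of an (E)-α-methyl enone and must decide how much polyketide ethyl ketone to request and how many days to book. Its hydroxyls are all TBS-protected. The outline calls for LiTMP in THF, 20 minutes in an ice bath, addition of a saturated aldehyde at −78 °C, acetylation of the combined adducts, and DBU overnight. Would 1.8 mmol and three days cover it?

My first thought is degradation during the aldol, but that is associated with remote acetates and carbonates, and I have only silyl ethers.

What bothers me more is that my arithmetic counts every intermediate as future product. When a mixture goes forward unsorted, its components needn't all end up in the same place, and an early change in their shares can surface only at the finish. The ice bath probably makes just such a change in my aldol diastereomers. Even at 60–65% overall, 1.8 mmol gives only about 1.1 mmol of enone. With a quarter of it Z, I would have under 0.9 mmol of E, and I would find out on the last day.

So the budget hangs on enolization temperature. Above −30 °C I should expect about 3:1 E/Z, and I can't rely on DBU to correct it. I'll drop the ice bath, give the ketone 30 minutes with 2 equivalents of LiTMP at −78 °C, and warm only to −50 °C for 20 minutes, with a probe in the solution, before recooling. I'll request 2.0 mmol and book three extra days to take a 0.1 mmol pilot through elimination, reading its crude E/Z ratio before I commit the rest.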